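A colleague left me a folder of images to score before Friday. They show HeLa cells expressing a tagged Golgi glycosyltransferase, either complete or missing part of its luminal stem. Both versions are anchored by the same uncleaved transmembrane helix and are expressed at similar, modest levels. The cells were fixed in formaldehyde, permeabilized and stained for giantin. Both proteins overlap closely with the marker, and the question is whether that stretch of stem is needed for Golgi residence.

Could processing have flattered the deletion? That happens with proteins that cycle on and off membranes. Their cytosolic pool washes away and a small bound remainder passes for normal targeting, even when neighboring mutants look dispersed. Their real binding can also be lost. For such a protein, I'd measure the Golgi's fraction of whole-cell fluorescence live and, since reports are inconsistent, check each construct against its fixed appearance.

Both of these constructs span the membrane, though. There is no soluble pool to lose, and protein that missed the Golgi should turn up in other membranes, such as the ER or cell surface. Ordinary immunofluorescence suits this question.

So I'll score the folder as planned. I'll blind the filenames, define the Golgi from giantin, subtract background and compare enrichment in cells of similar brightness, watching for reticular or surface staining. If the numbers agree with the pictures, I'll report that this stretch of stem is not needed for Golgi localization under these conditions.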